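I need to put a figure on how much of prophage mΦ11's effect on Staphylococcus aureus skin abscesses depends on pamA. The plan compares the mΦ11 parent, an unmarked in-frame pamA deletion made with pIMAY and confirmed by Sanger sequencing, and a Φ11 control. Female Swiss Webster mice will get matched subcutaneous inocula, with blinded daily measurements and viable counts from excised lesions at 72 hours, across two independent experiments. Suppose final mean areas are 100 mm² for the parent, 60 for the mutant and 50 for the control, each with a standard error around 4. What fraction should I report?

If my figure proved wrong despite clean controls, where would I look? Sanger sequencing sees only the edited locus, so a mutation acquired elsewhere during allelic exchange, perhaps in agr or sae, could shrink abscesses and be credited to pamA. Repeating the experiment with the same clone would reproduce the error.

How likely is that? pIMAY avoids the high temperatures that favour such mutants, and construction involves limited passaging. A stray substitution is plausible, but it would have to hit one of relatively few virulence genes and account for a good part of 40 mm². A serious agr or sae defect would also tend to push lesions well below the Φ11 control, whereas this mutant sits just above it. I consider that explanation unlikely, although complementation or genome sequencing would firm up the attribution.

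The prophage's effect is 100 minus 50, or 50 mm², and the deletion removes 40 of that. Propagating the three standard errors, allowing for the parent appearing in both differences, gives about 10 percentage points.

I would report that about 80% of mΦ11's added abscess area depends on pamA, with a rough 95% interval of 60–100%. The remaining 10 mm² is not clearly different from zero, so complete dependence is compatible with these data.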